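# Assign substrates in an epimer mixture from products, not shrinking peaks

When a reductase consumes one sugar-nucleotide epimer in an epimerase-generated mixture, the other epimers can decline too, even after 10 kDa ultrafiltration to remove the epimerase. Counting shrinking peaks can therefore make one substrate look like three. The likely but untested explanation is that residual epimerase replenishes the consumed epimer from the others. Interconversion could instead be spontaneous or come from the reductase preparation.

These steps are workable, though not shown to outperform alternatives.

1. **Follow products over time.** Start sampling within 5 minutes, since a good substrate can be gone by then. Suspect interconversion if several peaks fall while one product rises, or if product keeps forming after its apparent substrate is exhausted.

2. **Account for each loss.** Compare products and cofactor turnover against a control lacking the reductase, because products can comigrate with starting sugars. Track free nucleotide too, because unstable sugars also degrade.

3. **Offer the starting isomer without ever adding epimerase.** It may itself be a substrate. For GDP-mannose, use 0.1 mM sugar, 0.27 µM dehydratase to generate the starting isomer, 2.6 µM reductase and 7.5 mM NADPH/NADP+ mix, at 37 °C for 15 to 90 minutes. Products unique to the full mixture point to the other epimers, without showing which. Identify each product's configuration where possible; some may stay unassigned.

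4. **Simplify the mixture.** If the epimers are too unstable to purify, generate a subset with a more selective epimerase. Keep that incubation short, since other epimers can appear within a few hours.

To test for carryover, add fresh starting isomer to the filtrate and to an epimerase-free mock filtrate, both without reductase. Follow the epimers in replicate for the full assay time. If they clearly rise only in the real filtrate, epimerase remains: first try removing it another way, then retest. Similar rises in both suggest spontaneous change, which filtering cannot fix. If nothing rises, still assign from products, because this test can miss slight carryover and never examines the reductase preparation.

This behaviour is known for one *Campylobacter jejuni* epimerase and one filtration protocol, with GDP-linked heptoses and hexoses. Its frequency elsewhere isn't established. Interconversion can be slight, and some reductases still show clear specificity in the mixture.

Disappearance remains a sound measure for a purified, stable compound that cannot isomerise, tested against a no-enzyme control. Leftover epimerase is harmless if you only need to confirm that the coupled pathway works. For specificity, call an isomer a substrate only when you can tie a product to it. Otherwise, report only that the mixture yields product.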